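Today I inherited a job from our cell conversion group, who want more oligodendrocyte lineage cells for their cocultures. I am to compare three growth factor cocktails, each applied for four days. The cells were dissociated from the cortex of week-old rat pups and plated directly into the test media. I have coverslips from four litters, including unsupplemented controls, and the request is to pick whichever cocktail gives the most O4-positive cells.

My first thought is of fat-derived cultures, where an O4 count can pick the wrong winner. Introduced Sox10 makes adipose stromal cells multiply and express O4 even though they have not fully converted. Ranking those cultures takes myelin-associated glycoprotein (MAG) together with cell shape, and nothing should be scored before three to four weeks.

Does that mechanism have any way to operate on my coverslips? These cells came straight from cortex and have received no transgenes. The tissue already contains oligodendrocyte lineage cells, and their O4 reflects their normal developmental stage. There is no conversion to wait for. A MAG requirement would only narrow my count to the more differentiated cells, so the requested day-four O4 count is the right measurement.

I'll begin by checking that seeding density was equal across conditions, since I am comparing yields. Then I'll fix every coverslip for ten minutes with 4% paraformaldehyde. I'll leave detergent out of the blocking and antibody solutions to preserve the surface antigen, apply O4 followed by a fluorescent anti-IgM antibody, and counterstain with DAPI. One coverslip per litter will get secondary antibody alone to define background.

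After masking the labels, I'll photograph a fixed grid on each coverslip with unchanged settings. I'll count a cell when O4 outlines a body containing an intact nucleus, which keeps loose membrane debris out of the total.

For yield, I'll multiply the positive cells per imaged area by the coverslip area. For purity, I'll divide positive cells by all intact nuclei and multiply by 100. Each litter counts as one replicate, paired with its own unsupplemented control.

The cocktail with the highest yield across litters gets my recommendation, with purity listed beside it. If two differ by less than the variation between litters, I'll report a tie and suggest the cheaper one.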